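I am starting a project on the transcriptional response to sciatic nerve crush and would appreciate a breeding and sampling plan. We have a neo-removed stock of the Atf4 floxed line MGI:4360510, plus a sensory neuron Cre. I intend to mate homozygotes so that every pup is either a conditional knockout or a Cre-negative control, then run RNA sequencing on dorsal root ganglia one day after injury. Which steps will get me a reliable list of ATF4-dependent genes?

Change the mating scheme first, because it produces no wild types. Cre-negative homozygotes of this line are known, from at least one colony, to lack detectable ATF4 induction in injured ganglia. If yours share that defect, you would sequence two deficient groups and miss the genes you are looking for. Do not count on neo removal to have fixed it.

Begin by mating heterozygotes without Cre. Set aside about three homozygotes and three wild-type littermates. Small eyes, low weight and poor survival have been reported in homozygotes, so record these, but do not clear an animal because it looks healthy.

Next, perform a unilateral crush and harvest the lumbar ganglia at 24 hours, keeping the opposite side as the uninjured sample. Blot all the samples for ATF4 with a loading control. Probe for p-c-Jun too, since it rises normally in deficient mice and so verifies the surgery independently. Read the homozygote lanes only once the injured wild types show a clear ATF4 band.

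Let the protein decide, because a quick qPCR can mislead. In deficient ganglia, Chac1 and Eif4ebp1 induction is reduced, yet Ddit3 and Ppp1r15a still come up after injury. Checking only that last pair would falsely reassure you.

If your homozygotes induce ATF4 as well as wild types do, introduce Cre, confirm that the protein is lost, and sequence the groups you proposed.

If their band is weak or absent, assume that the deficiency is body-wide. With the loss confirmed, you can compare them with wild types to study general ATF4 deficiency, but you cannot assign the changes to neuronal ATF4. For that, use a validated allele or neuronal knockdown, measuring how much suppression you achieve.

For now, set up heterozygous pairs and leave the sequencing unbooked until the blot has chosen your design.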